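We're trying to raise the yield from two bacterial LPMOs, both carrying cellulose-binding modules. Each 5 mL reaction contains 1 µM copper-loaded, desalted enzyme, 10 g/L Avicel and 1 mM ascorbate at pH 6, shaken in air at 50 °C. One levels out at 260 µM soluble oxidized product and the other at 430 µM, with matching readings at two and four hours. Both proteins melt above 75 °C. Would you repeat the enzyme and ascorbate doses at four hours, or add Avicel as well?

My first choice would be 1 µM fresh enzyme with nothing else. High melting temperatures don't prevent oxidative self-damage, and your flasks may well still hold usable ascorbate and Avicel. Cleavage consumes roughly one ascorbate, so your soluble products explain only 26% and 43% of the supply, though side reactions take some too. Another 1 mM could leave you with less product than enzyme alone, probably because it generates damaging peroxide.

That penalty differs among enzymes, so check each of yours:

1. At four hours, dispense five well-mixed 0.8 mL portions.
2. Add 1 µM enzyme to A, 1 mM ascorbate to B, both to C, and 10 g/L Avicel plus 1 mM ascorbate to D. Leave E alone.
3. Shake for another 20 hours, then filter.
4. Digest the filtrates with endoglucanase and determine oxidized dimers and trimers by chromatography.
5. Correct for dilution and subtract E.

If A gains while B and D don't, inactive enzyme caused your plateau. Replenish ascorbate only if C exceeds A. Run the check again before any third dose, since the original reductant won't last indefinitely.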